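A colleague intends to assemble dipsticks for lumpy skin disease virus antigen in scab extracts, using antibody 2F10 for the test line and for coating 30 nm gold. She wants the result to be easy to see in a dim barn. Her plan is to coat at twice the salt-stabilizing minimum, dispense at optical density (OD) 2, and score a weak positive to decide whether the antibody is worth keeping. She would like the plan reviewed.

A pale result could wrongly condemn a useful antibody. With 2F10 in both roles, heavier coating and extra gold weaken the line, and OD 0.5 beats OD 2. Because labs get differing trends from one-antibody strips, she should cross 0.5, 1, 1.5 and 2 times minimum coating with OD 0.5–8, keeping volume constant and including blanks. The larger gain, roughly threefold over the best 2F10-only strip, comes from capturing a separate epitope with 2C6. She should titrate that pairing too and adopt it if its blanks stay clear.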